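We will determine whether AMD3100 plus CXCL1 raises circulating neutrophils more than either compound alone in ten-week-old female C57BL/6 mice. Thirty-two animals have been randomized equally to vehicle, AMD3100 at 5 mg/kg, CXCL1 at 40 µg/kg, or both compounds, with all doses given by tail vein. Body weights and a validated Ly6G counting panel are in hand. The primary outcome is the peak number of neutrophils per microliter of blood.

The conventional design would inject both compounds at once, but at these doses that can quickly kill even wild-type mice. We will therefore administer AMD3100 at minus 20 minutes and CXCL1 at time zero, a sequence that has been tolerated. Vehicle will replace each omitted compound.

Because the hazard is thinly supported, inconsistent between laboratories and unquantified without irradiation, a few mice will first test this sequence. They will be monitored continuously after CXCL1 under predefined humane endpoints. Distress will suspend work pending review of dose, route and spacing.

Small bleeds will precede dosing and follow at one, two and three hours. Fold mobilization will equal the absolute count divided by the individual's baseline, and both measures will be reported.

We anticipate roughly additive responses, near 8 times baseline for single compounds and 10 to 14 for the pair. Combination samples will initially be diluted twofold more. Success requires that combination mice remain well and have higher peak counts than each single-compound arm.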